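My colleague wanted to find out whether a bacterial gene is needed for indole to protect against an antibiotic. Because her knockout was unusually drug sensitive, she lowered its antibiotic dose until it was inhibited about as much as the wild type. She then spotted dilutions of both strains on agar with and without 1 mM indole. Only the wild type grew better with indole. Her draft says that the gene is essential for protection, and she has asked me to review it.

Test the knockout across several indole concentrations before keeping the word "essential". Matching antibiotic inhibition was sensible, but a mutation can also change how much indole is helpful. Her plates cannot distinguish a lost response from one that has moved.

She should keep the matched antibiotic doses and plate both strains at 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without drug. Each concentration needs its own container because the vapour protects too. After 24 hours, she should divide each count with drug by its drug-free counterpart, take log10, and subtract the corresponding value for zero indole. If the knockout still gains nothing, she should add 0.05 mM, 2 mM if tolerated, and nearby antibiotic doses.

Repeatable protection at any concentration would overturn her claim. A curve that stays flat wherever indole is tolerated, with protection returning on complementation, would support it for that range. Such shifts are known mostly from qualitative work on Pseudomonas with ampicillin, so only her own curves can settle this. For now, the draft should read, "Protection was not detected at 1 mM indole."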